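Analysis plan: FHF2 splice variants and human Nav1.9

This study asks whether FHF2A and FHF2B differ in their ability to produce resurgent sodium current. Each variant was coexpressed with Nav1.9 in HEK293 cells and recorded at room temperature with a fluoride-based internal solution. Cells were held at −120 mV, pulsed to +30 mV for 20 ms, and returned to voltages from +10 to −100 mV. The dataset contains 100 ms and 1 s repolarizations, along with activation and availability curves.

Resurgence will be measured in a fixed early window, with no subtraction of late current. FHF-mediated resurgent current peaks about 2 ms after repolarization. Nav1.9 also carries a sustained current that builds over tens of milliseconds and needs no FHF. A whole-step maximum could therefore assign resurgence to FHF2B, while an end-of-step baseline would understate it for FHF2A.

Normalized traces from the two groups will be overlaid. The window will open when FHF2B tails have largely decayed and close before the slow rise. The default start will be 4 ms, which sacrifices roughly a fifth of the peak at −70 mV, and it will move earlier if the tails allow.

The primary outcome will be 100 × (largest leak-subtracted inward current in the window)/(peak transient current near −30 mV).

Current remaining at 1 s will be a separate outcome. Its identity as window current is an inference, so its voltage dependence will be checked against activation(V) × availability(V) × (V − Erev), using each variant's own curves.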